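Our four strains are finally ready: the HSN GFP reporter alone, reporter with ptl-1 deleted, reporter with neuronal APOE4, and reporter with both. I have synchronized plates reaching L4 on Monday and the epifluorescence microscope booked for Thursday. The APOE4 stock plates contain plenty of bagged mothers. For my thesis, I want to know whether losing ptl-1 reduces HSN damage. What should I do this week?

Make the route of the proximal axon your central measurement. Cell counts can overlook damaged survivors, and ptl-1 deletion itself gives larger-looking, dimmer somas.

On Monday, put mid-to-late L4s of every strain on FUdR, since discarding bagged worms later would bias the sample. Leave siblings untreated for bagging counts. Photograph some L4s, then some adults on Tuesday. Mostly normal early axons and correctly placed somas argue against faulty guidance.

On Thursday, image 80–100 treated animals per strain. Inspect the roughly 11 µm from soma to vulval muscles, learning both normal forms from controls: directly ventral, or anterior with one right-angle ventral turn. Flag extra right angles, atypical diagonals near 45° and anterior hooks. Test flagged proportions by chi-squared, and trace lengths, since affected axons tend to be longer.

With genotypes hidden, separately note blebs, beads and absent processes or cells, confirming missing somas under DIC.

This scoring has only one laboratory behind it, so trust each readout only if it mirrors your bagging ranking. Describe adult-onset bends as age-related axon dysmorphia, since they do not demonstrate death.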